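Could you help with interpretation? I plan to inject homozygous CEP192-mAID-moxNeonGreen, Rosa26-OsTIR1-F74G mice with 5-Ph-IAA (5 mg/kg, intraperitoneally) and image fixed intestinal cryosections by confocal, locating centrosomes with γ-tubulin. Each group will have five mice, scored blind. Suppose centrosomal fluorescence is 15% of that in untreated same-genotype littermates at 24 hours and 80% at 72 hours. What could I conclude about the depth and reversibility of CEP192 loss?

If these numbers misled me despite clean controls, I would look first at the denominator. Untreated littermates also carry the degron and OsTIR1, so any degradation without inducer would be invisible. However, F74G was designed to suppress that leak, and I would expect it to be small. Even if controls had lost a fifth of their CEP192, 15% and 80% would become 12% and 64% of the leak-free level. That is still deep loss followed by substantial recovery, and the comparison with untreated mice remains valid.

Next I would consider how centrosomes get counted. CEP192 helps recruit γ-tubulin, so the most depleted ones might disappear from the analysis. That dependence is strongest during mitotic centrosome maturation, whereas most cells in these sections are in interphase, where I expect a locatable focus to persist. Missing a minority of dim centrosomes would understate the loss somewhat, and it would take many missing at 72 hours to fake the recovery. Similar numbers of foci per cell across groups would show that this is minor.

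Finally, I wonder whether recovery reflects cell replacement, since intestinal epithelium renews in roughly three to five days. Turnover will contribute, but the replacement cells descend from exposed progenitors with the same degron, so their signal still requires CEP192 to reaccumulate. This only limits what I can say about individual cells.

I would conclude that one dose produces a deep, largely reversible loss of centrosomal tagged CEP192 in the intestine. Assuming background-subtracted measurements in comparable regions, it is about 85% below untreated levels at 24 hours and only about 20% below at 72 hours. I would not call 85% the maximum depletion, because the low point may come earlier, and these measurements do not establish complete recovery or restored centrosome function.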